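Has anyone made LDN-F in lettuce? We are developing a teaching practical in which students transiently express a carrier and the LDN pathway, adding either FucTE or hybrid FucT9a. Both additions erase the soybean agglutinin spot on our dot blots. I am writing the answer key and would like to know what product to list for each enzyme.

Blank spots cannot identify the product, since GalNAc may be either hidden by fucose or missing altogether. Expect mainly LDN-F from FucTE, but limited LDN-F and plenty of fucosylated terminal GlcNAc from FucT9a. Those expectations come from Nicotiana benthamiana and need checking in lettuce.

Ask a facility for mass spectra of glycans freed with PNGase A, before and after joint β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. With anthranilic acid labeling in negative mode, resistant peaks at 1860 and 1657 indicate LDN-F and fucosylated GlcNAc, respectively, on cores bearing xylose and fucose. Base your key on their shares of total glycan signal.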